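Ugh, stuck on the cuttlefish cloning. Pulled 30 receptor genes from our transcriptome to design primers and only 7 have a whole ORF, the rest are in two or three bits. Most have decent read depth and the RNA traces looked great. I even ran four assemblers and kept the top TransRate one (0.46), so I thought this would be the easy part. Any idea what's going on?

My best bet is that keeping just the top TransRate assembly cost you the whole ORFs. TransRate tends to reward accurate, nonredundant contigs even when genes are in pieces, so a respectable 0.46 says little about your 30 receptors. RSEM-EVAL leans towards completeness, tolerating duplicates and false joins, and might rank your four quite differently. Different assemblers and k-mer sizes also reconstruct different genes well, so many may already be complete in the other three.

The scores don't always behave this way, so check directly. Search all four assemblies with tblastn, using full-length octopus or cuttlefish proteins, and align the hits for each receptor. That takes an afternoon and should separate the possibilities:

- If a gene is whole elsewhere, the break was assembler-specific. Use that version after checking that read pairs support it throughout. For a better general reference, pool all four and reduce them with EvidentialGene. Compare the result with the originals under both scores, letting complete and duplicated BUSCOs settle any disagreement.
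- If the pieces overlap with mismatches, alleles, splice variants or close paralogues probably split the assembly. Cuttlefish also edit neural RNA heavily, which shows up as A/G differences. Join convincing overlaps with CAP3, or reassemble from one animal with a couple of k-mer sizes.
- If coverage collapses at the breaks, you have local gaps despite decent average depth. A smaller k-mer may bridge them, but PCR is usually quicker.
- If the ORF pieces sit on one contig, look for a frameshift error or retained intron, and check the reads at that position.

You also don't need a complete contig to clone. If you have both ends, put primers in the outer UTRs and amplify across the gaps with a high-fidelity polymerase, using cDNA from the tissue with the highest expression. Aligning the pieces to a published Sepia genome first helps confirm that they belong to one gene. Save 5′ or 3′ RACE for those really missing an end.

Sequence several clones per gene, since editing and alleles will produce real differences that look like PCR errors, and editing can change receptor function. Meanwhile, order primers for the seven you already have.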